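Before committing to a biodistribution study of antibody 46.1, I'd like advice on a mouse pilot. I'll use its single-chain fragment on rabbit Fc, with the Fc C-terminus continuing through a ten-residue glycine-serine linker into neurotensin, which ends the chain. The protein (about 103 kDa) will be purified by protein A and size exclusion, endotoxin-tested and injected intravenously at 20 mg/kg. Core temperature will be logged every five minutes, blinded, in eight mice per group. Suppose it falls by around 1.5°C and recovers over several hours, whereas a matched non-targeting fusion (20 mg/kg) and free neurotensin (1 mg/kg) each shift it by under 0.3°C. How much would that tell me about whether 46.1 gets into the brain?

I'll start with the amounts. A 20 mg/kg dose is about 190 nmol/kg of dimer, or 390 nmol/kg of neurotensin, against 600 nmol/kg of free peptide. Free neurotensin disappears within minutes, so the long-lived non-targeting fusion is the more informative control. Both fusions should start at roughly 4 μM in plasma. Neurotensin lowers temperature through central receptors that respond at around nanomolar concentrations, so brain levels of a few tenths of a percent of plasma could suffice, even if transport saturates.

Could tethering inactivate the peptide and conceal delivery? The receptor recognises neurotensin's last six residues and free carboxyl end, which this design leaves exposed beyond a flexible linker. Some potency may be lost, but that would shrink the response, and the supposed 1.5°C fall shows that enough remains. Recovery over hours fits receptor desensitisation, peptide cleavage and falling exposure.

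Could the cooling arise without barrier crossing, through peripheral receptors or leaky circumventricular regions? The matched fusion carries the same peptide to those sites at similarly high concentrations and does almost nothing. An effect peculiar to 46.1, such as a reaction to binding its target, remains possible, but it would need to produce at least five times the control response, and nothing here points to one. Size exclusion and endotoxin testing also make contaminants unlikely. I would include 46.1 without neurotensin in the follow-up.

I would read this as good functional evidence that 46.1 carries active cargo across the blood-brain barrier to neurotensin-responsive circuits, and as enough to justify the biodistribution study. It would not give the percentage of dose delivered, the spread beyond thermoregulatory regions or the amount remaining intact. Those need measurements in perfused brain that distinguish vessels from parenchyma.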